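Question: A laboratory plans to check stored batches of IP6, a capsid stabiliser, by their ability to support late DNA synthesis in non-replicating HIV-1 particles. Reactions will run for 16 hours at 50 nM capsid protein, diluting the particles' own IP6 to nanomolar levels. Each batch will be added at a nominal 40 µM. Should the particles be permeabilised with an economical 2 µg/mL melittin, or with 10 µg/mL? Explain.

Model answer: Packaged IP6 is the obvious concern, but dilution leaves it far below the working concentration.

More important is that the test certifies one component from an overall result. If another can secure that result independently, failure of the first is concealed. A mutant Alix protein fragment likewise keeps binding its partner after losing one contact, because a second contact holds.

Here a spoiled batch is the lost contact, and envelope remnants may hold the core together. Inactive IP6 could pass inspection.

The laboratory should start at 10 µg/mL. Below about 2.5 µg/mL at this input, melittin can permit late synthesis without added IP6, although this rests on limited evidence. Abundant DNA alone therefore cannot justify a dose. Titrate from 1 to 20 µg/mL, with and without fresh 40 µM IP6, and include no-dNTP controls. Test the stored batches at a dose where the ratio between those reactions is on its high plateau and fresh IP6 gives a strong yield.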